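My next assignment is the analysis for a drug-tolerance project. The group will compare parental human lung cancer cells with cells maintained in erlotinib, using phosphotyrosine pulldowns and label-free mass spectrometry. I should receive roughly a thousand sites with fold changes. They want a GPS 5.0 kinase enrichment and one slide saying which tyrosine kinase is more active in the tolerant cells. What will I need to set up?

My reflex would be to choose the 4% false-positive rate and show the best hit. But this job is about distinguishing human tyrosine kinases, and their GPS 5.0 sets overlap more at 4% than at 15%. Tightening strips out unshared sites proportionally faster than shared ones, perhaps because the models favour similar motifs. The best hit could be just one of several names for the same signal.

So the script needs two passes from the outset, one at each rate, with identical fold changes, background and test. I needn't demonstrate the rise before building that in. Nor will I simply switch to 15%, which buys its more distinct sets with extra false positives.

I'll have each pass export the increased sites behind every hit. I'll also calculate shared sites over sites in either set for each kinase pair, marking anything from about 0.5 upward.

They can still have one slide. It will show both rankings, with a bracket joining any kinases that depend on the same sites, and I'll present everything inside a bracket as a candidate.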